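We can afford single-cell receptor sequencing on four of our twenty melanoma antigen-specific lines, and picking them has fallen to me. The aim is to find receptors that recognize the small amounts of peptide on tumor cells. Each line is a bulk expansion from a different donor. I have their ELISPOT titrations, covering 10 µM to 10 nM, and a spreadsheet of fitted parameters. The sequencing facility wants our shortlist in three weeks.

The natural move is to sort by EC50 and send the best four. But we want exceptional clones, and that column describes typical ones. Imagine a line in which a fifth of responders have a 0.5 nM midpoint and the remainder 1 µM. Its EC50 is about 600 nM, so it loses to a uniform 300 nM line despite holding the cells we want.

I will therefore spend a week retitrating at matched expansion, adding 1, 0.1 and 0.01 nM. With paired wells of roughly 30,000 cells and several unstimulated controls, I can rank lines by how far down they stay continuously positive. My cutoff, set today, is a raw count of double the control and at least five spots more.

I do not want to buy sequencing for a line that merely has more responders or cleaner controls. I will check specific-cell frequencies and backgrounds, then favor tails that still stand out as a fraction of the top response.

This ranking rests on little evidence, so finalists get a repeat assay and, if available, a tetramer titration. Recovered receptors will still need testing against tumor cells.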